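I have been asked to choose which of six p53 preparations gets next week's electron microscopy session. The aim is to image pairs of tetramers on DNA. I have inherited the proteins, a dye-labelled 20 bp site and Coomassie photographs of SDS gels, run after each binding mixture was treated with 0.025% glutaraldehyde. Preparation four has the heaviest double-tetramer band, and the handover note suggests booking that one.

What matters here is that the labelled DNA was present during fixation. Some should therefore travel with p53 through SDS, however poorly glutaraldehyde reacts with duplexes. Coomassie cannot settle my choice, because that heavy band could be mostly empty protein.

I will repeat the reactions, load them unheated, run the gel at 4°C and scan the dye before staining. I will locate the tetramer near 260 kDa, then favour the preparation whose double tetramer has strong dye relative to its stain. That identifies a DNA-bearing assembly, although its geometry must await the microscope.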